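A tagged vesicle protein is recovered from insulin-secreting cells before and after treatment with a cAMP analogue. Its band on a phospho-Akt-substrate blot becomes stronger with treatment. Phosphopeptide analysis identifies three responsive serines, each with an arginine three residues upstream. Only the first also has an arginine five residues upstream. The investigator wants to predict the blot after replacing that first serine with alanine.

All recognized phosphosites on a protein contribute to the same band, and an Akt-substrate antibody can recognize sites lacking the −5 arginine.

Let d be a site's rise in occupancy and w its detection weight. If sites behave independently, the induced signal per unit protein is approximately

D = w₁d₁ + w₂d₂ + w₃d₃.

Removing the first serine leaves the fraction

R = (w₂d₂ + w₃d₃) / D.

Predicting a blank lane assumes that w₂ and w₃ are zero, which partial motif matches do not guarantee. Expect a surviving band, possibly weaker, that takes combined substitutions to remove.

The weights are unknown and the supporting evidence is only qualitative, so measure R. For wild type, singles and combinations, divide phospho-signal by recovered protein, subtract untreated from treated, and divide each mutant's difference by wild type's. Add substitutions until induction reaches background, checking that the protein still functions. Restoring one serine then tests its individual term. Nothing in these equations identifies the kinase, which requires separate inhibitor or knockout experiments.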